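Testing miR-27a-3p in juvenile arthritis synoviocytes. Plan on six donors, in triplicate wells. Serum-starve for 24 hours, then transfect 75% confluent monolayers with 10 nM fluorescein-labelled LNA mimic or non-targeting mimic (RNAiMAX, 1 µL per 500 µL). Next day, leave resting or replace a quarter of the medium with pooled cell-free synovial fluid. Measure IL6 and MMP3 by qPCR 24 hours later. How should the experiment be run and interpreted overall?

The natural reading is that any difference between miR-27a-3p and non-targeting wells reflects the microRNA, with resting wells showing its effect on baseline expression and synovial fluid wells showing its effect under stimulation.

Could transfection itself inflame the cells or blunt their response? Lipid and synthetic RNA can do both, but 10 nM RNA with 1 µL RNAiMAX per 500 µL is a mild, routine dose, and stimulation comes a day later. Both arms also receive the same lipid, RNA dose and labelled chemistry. To mislead, delivery would have to affect the arms differently or disturb the cells so much that they could no longer respond. Neither is likely here, and the control wells with and without fluid already show whether the response is intact.

Run all four conditions together for each donor, using one fluid pool, and confirm comparable uptake by fluorescence. Normalise IL6 and MMP3 to stable reference genes, average the triplicates, and analyse paired ΔCq values with six donors as the sample size. Report fold changes with confidence intervals, and test the mimic-by-fluid interaction to see whether induction itself changes.

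The straightforward interpretation holds, and the plan can go ahead. Consistently lower expression than in the matched control means that raising miR-27a-3p dampens these genes, directly or indirectly, while higher expression means that it promotes them.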